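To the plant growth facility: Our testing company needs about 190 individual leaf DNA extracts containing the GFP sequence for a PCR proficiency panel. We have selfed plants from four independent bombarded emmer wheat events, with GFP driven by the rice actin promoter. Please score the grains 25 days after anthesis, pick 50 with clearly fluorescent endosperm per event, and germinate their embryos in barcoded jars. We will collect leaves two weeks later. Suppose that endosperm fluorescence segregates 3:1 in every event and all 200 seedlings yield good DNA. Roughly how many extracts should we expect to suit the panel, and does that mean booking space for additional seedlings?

The tissue being scored is endosperm, while the tissue being extracted descends from the embryo, so I am trusting one fertilization product to report on the other. Could a glowing grain routinely hold an embryo without GFP? The two sperm cells in a pollen grain are mitotic sisters, and the egg and polar nuclei all descend from one megaspore. A transgene delivered to the endosperm from either parent should therefore reach the embryo as well. Fertilization by two different pollen tubes could break that link, but it should be rare in wheat, and only some such cases would produce a mismatch.

The strongest case against that reasoning comes from bombardment, which can leave rearranged, unstable or scattered copies. Yet 3:1 segregation in all four events fits one expressing locus transmitted normally in each. Additional silent copies would only add PCR template. Silencing in leaves would not matter either, because the panel needs the sequence. Physical loss of the locus during embryo growth would matter, but nothing here suggests it, and even a mosaic leaf would usually amplify.

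Could the fluorescence be maternal? The actin promoter may be active in the pericarp, but a maternal signal or general autofluorescence would appear across the grains, rather than segregating. Choosing clearly fluorescent endosperm might favour higher transgene dosage, which is harmless here.

That leaves the arithmetic. The null quarter is discarded at scoring, so I should not multiply by three quarters again. About one third of the selected embryos should be homozygous and two thirds hemizygous, and both contain GFP. With good DNA from all 200, more than ten would have to lack the sequence to miss the target.

Expect essentially all 200 extracts to suit the panel, comfortably covering the 190 required. I am highly confident of this. Proceed with 50 fluorescent grains per event and book no additional space.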